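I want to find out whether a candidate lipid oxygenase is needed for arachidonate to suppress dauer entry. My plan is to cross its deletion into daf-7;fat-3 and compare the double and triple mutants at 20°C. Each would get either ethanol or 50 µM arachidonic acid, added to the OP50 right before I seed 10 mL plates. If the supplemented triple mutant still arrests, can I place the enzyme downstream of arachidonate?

You would be blaming the deletion for a failure that also happens with the gene intact. Fed this way at 50 µM, free arachidonic acid does not detectably rescue daf-7;fat-3, so your triple mutant would have no response to lose. Methyl arachidonate at the same concentration does reduce dauer formation in the double mutant. Build the comparison around that compound.

1. Dissolve methyl arachidonate in ethanol at 31.9 mg/mL, which is 100 mM.
2. Work 5 µL into the OP50 for each plate and seed straight away. That supplies 0.5 µmol, or 50 µM across your 10 mL of agar. Use 5 µL of plain ethanol for the vehicle plates.
3. Use 13 µM cholesterol throughout. A tenfold excess partly rescues the double mutant without any fatty acid, which would confuse your baseline.
4. Give both genotypes a third treatment of 90 nM Δ7-dafachronic acid. It rescues the double mutant and will tell you whether the triple can respond too.
5. Put 80–100 embryos or L1s on each plate, with equal replication across groups, and score dauers after 72 hours at 20°C.
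6. For each genotype, subtract the dauer fraction on ester from that on ethanol. Compare those two reductions across independent runs.

Look at the double mutant first. If it does not respond to the ester in your hands, the genetic comparison cannot be interpreted, even with perfect dafachronic acid plates, since those do not show that arachidonate got into the worms. Run a dose series and measure arachidonate or its products in washed animals. Do the same for the triple mutant if it alone fails to respond.

Call the enzyme necessary for rescue only if the ester rescues the double mutant while the triple takes up the lipid and still arrests.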